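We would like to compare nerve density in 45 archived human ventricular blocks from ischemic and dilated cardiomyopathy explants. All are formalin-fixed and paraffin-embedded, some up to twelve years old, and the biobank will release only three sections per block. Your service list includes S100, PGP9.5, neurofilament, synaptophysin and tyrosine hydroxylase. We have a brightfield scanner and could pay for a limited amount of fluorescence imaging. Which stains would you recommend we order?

I'd order S100, PGP9.5 and tyrosine hydroxylase, one per section, all with DAB for your brightfield scanner.

Make S100 your primary measure, as it holds up well in old blocks, although it labels Schwann cells rather than axons and you'll need to exclude adipocytes. PGP9.5 adds the axons, including finer fibers, and tyrosine hydroxylase identifies the sympathetic supply. PGP9.5 also stains myocytes near recent infarcts, and possibly old scars, so count only fiber-shaped profiles outside myocytes to avoid inflating the ischemic group. Neurofilament favors larger axons and synaptophysin mainly shows terminals. Skip fluorescence, since lipofuscin makes human myocardium strongly autofluorescent.

Ask for freshly cut sections, and have the stains tested on spare tissue of similar age first, including an infarct border. If PGP9.5 in myocytes obscures the fibers, substitute synaptophysin. Mix both diagnoses in each staining run, and score scar, border and preserved muscle separately so that scar burden doesn't drive the comparison.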